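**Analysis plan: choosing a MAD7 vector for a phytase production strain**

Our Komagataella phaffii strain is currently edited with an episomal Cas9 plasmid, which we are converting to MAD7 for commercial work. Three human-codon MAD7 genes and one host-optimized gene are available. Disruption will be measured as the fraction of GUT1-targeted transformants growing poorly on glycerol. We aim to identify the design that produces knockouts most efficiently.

We will test every gene with both the host Set7 and the SV40 nuclear localization signal, each fused singly at the C terminus. Human-codon MAD7 with Set7 is our leading candidate, because simply retaining SV40 can sacrifice around nine-tenths of the editing. Guide and promoter will stay fixed. We will report disruption among 40–70 random transformants, plus total yield, separately for each combination, since the factors interact and host optimization can depress both outcomes. As the expected ranking has little supporting evidence, we will verify it at additional loci.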